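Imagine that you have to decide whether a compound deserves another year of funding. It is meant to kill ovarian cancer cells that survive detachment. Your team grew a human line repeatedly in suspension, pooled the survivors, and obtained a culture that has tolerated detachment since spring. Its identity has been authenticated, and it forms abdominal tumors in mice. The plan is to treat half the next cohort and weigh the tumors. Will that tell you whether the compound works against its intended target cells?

It will only if those cells built the tumors. Your pool may still hold many parental-like cells, and the mouse runs its own selection. Those cells could produce almost every nodule, leaving you to judge the compound against the wrong population. Authentication won't warn you, since both populations came from one patient. Nor will the stable phenotype, which a mixture can maintain.

So first, find an inherited difference. Run DNA-content flow cytometry and copy-number profiles on parent and pool, sorting any distinct peaks before profiling them. Failing a natural marker, consider barcoding characterized clones.

Second, count the populations in the very batch you inject. Divide each G1 peak position by that of diploid human lymphocytes to get its DNA index, ignoring shifts within the coefficient of variation, about 2–4%. A near-tetraploid G1 peak can hide under parental G2/M, so gate out doublets and look for its own G2/M at double the signal.

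Third, save every tumor, recurrence and reachable metastasis unfixed, from both arms. Freeze a piece for DNA. Mince the rest in 0.1 M citric acid with 0.5% Tween-20, pass it through 50 µm mesh, and add DAPI.

Fourth comes the step I most want you to remember. Leave out the mouse nuclei, which sit below human lymphocytes, and work out each population's percentage of human tumor nuclei. Put that beside the percentage you injected. If your target cells are missing even from untreated mice, the weights cannot answer your question.

Fifth, check a second marker, perhaps an amplification confined to parental-like cells, because selected cells might simply have shed chromosomes.

Takeover isn't inevitable, and we have little evidence on its frequency. If you find it, your selected cells might still grow alone. Purify them, retest their survival in suspension, and inject them separately before you rule on the compound.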